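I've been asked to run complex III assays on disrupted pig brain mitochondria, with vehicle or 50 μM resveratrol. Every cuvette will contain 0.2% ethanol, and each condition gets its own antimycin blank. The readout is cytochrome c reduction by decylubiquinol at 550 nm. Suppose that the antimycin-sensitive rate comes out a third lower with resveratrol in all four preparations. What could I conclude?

Solvent is the obvious objection, but the ethanol is the same throughout, so it can't explain a difference between conditions.

What bothers me more is that I never observe this activity directly. I infer it from two rates, and my treatment can take part in the chemistry behind both. When a competing reaction draws on an enzyme's substrates, its speed in the blocked sample needn't equal its speed in the working one. The remainder can then shrink with the enzyme unharmed.

In arbitrary units, a total of 100 and a blank of 10 give 90. If resveratrol pushes the blank to 40 and leaves the total alone, I get 60. That is my missing third, probably from electrons bypassing complex III, and I'd be calling it inhibition.

So the drop alone won't tell me that the enzyme is inhibited. I'll graph the total and antimycin rates next to their difference, and put confidence intervals on each change from vehicle, remembering that a wide interval doesn't show a steady total. If the blank accounts for the loss, I'll write that the sensitive rate fell because the insensitive rate rose, which suggests nonspecific electron transfer and doesn't establish inhibition.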